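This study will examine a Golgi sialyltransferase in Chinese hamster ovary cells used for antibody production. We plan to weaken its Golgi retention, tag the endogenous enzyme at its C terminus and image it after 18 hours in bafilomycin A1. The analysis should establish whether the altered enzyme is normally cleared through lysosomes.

Eighteen hours of bafilomycin might leave the enzyme in the Golgi whatever its usual fate, although the precedent is just unquantified GNPTαβ staining in one human knockout line. We will therefore blot untreated mutant and wild-type cells, and their isolated lysosomes, for the enzyme and tagged fragments. Because digestion can erase the signal, parallel cultures will get E64d, leupeptin and pepstatin A for 24 hours before isolation and staining. Extra lysosomal signal in the mutant, in either arm, will count as delivery. Without it, we will leave the route unassigned.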